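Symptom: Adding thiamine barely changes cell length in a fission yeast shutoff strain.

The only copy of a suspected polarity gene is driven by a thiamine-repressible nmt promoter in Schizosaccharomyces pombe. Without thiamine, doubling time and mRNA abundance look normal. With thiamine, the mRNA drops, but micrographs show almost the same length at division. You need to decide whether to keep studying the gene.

Possible cause: Length may have changed as soon as the promoter was replaced. Normal mRNA and doubling time do not exclude a partial loss of function, and a defect near its maximum leaves thiamine little to add.

Check: Integrate the gene with its own promoter and terminator into the shutoff strain, starting with about 1 kb of each flank. Measure length in this add-back, the shutoff strain and the wild-type parent together, using independent cultures with and without thiamine.

Calculate: Call the wild-type length W, the untreated shutoff length U and the repressed length R. Report U/W for the baseline, R/U for repression and R/W for the total. If thiamine alters wild-type length, first divide R by the wild type's treated-to-untreated ratio.

Decide: If U differs from W and the add-back restores it, the gene affects length even when R/U is near 1. Confirm this in another transformant. Failed rescue suggests a secondary mutation, a construct effect or a faulty add-back. If the confidence interval for U/W lies tightly around 1, your original comparison stands.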